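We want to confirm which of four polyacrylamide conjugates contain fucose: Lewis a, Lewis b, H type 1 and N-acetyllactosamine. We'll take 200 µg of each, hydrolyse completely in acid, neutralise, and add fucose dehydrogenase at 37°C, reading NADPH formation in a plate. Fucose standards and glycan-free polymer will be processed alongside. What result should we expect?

You are asking a protein to report on sugars supplied in just one artificial form, and recognition can depend on surroundings. A mutant of the gene activator EWS/FLI, for example, can fail on an isolated DNA repeat while working on the natural promoter around it. In binding assays, a glycan can similarly look negative on polyacrylamide and positive on albumin, possibly through differences in access.

For that to happen, however, the sugar must still be on its carrier when the protein arrives. Your hydrolysis releases the fucose first, and the free sugar is the enzyme's normal substrate.

Expect signals from Lewis a, Lewis b and H type 1, and background from N-acetyllactosamine, which has no fucose. Run the assay as planned, subtract the polymer blank, and read the amounts from your standards.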